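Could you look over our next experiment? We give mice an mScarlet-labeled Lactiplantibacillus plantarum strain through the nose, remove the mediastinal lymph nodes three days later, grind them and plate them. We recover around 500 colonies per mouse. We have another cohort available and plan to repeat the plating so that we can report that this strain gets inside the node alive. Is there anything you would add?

Add imaging, because repeating the plates cannot establish entry. A dissected node carries its capsule and attached lymphatics, and bacteria lodged there can yield hundreds of colonies, even a thousand, with almost none inside.

Plate nodes from half the cohort. From the rest, take untrimmed nodes and give them 24 hours in 4% paraformaldehyde, then 24 hours in 30% sucrose, both at 4°C. Freeze them and cut 10 µm longitudinal sections at several depths. With 500 bacteria, imaging a tenth of the tissue should reveal about 50.

Stain for B220, CD3 and nuclei, and check the red signal against mice given unlabeled bacteria. The decisive step is to tile each entire section at about 40×, edges included, and assign every intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Report these counts and the fraction in the last two compartments for each mouse.

Bacteria in those zones, together with positive plates, support live entry on day three. If they are all peripheral, you have shown only drainage to the node.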